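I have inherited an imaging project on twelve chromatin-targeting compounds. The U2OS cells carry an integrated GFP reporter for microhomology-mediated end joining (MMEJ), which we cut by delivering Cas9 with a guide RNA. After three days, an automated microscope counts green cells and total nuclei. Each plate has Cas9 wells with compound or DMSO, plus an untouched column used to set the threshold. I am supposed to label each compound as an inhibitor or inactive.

The microscope counts a green cell whether or not Cas9 had anything to do with it. If a compound lights up the reporter on its own while suppressing repair, I could label a good inhibitor inactive. The untouched column cannot warn me because it never sees compound, and more fields or delivery normalization will not help. The precedent is narrow, a BET inhibitor in one EJ2-GFP line, so I need to measure this for all twelve.

First, I will plate every compound and DMSO with and without Cas9, keeping dose, timing, and threshold identical. I will open the Cas9-free images before the others. Wherever background stays level, I can score as planned. Wherever it climbs appreciably against the Cas9-induced signal, I will write "confounded." Subtracting it is only a rough guide, as the two sources might interact.

Second, I will move those compounds to non-replicating reporter plasmids cut beforehand in vitro. I want the MMEJ substrate with 6-base microhomologies set 10 bases back from the ends, and distinct colors for homologous recombination, non-homologous end joining, and transfection. Cells get about two hours of pretreatment, then DNA, then flow cytometry at 24 hours, with a cell cycle profile to confirm nothing has moved.

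Third, each treatment needs a parallel transfection of intact reporters, since these compounds may alter expression. F is (reporter-positive count × mean intensity)/(marker-positive count × mean intensity). I will compare 100 × F(cut)/F(intact) between compound and DMSO.

Fourth, I will validate the plasmids. Polymerase theta knockdown should substantially lower MMEJ. A DNA-PKcs inhibitor should almost erase non-homologous end joining and lift the other two pathways severalfold. That says nothing about my compounds' background.

My final table will identify the plasmid-based calls. A one-day assay without native chromatin or replication can only support a claim about chromosomal breaks.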